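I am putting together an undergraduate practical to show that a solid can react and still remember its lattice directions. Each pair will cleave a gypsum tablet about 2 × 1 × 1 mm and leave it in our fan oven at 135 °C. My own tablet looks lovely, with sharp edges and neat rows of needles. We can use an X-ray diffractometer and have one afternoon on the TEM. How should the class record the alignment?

Have the class crush the gypsum before it goes into the oven. Whole tablets will probably give powder rings, however orderly they look. The likely explanation is that water stays inside, regardless of the fan, and lets bassanite grow randomly from solution.

Students should sieve below 35 µm, heat the powder uncovered at 130 °C for an hour, and transfer it to carbon-coated grids using absolute ethanol. Keep electron diffraction exposures short to limit damage. A porous fragment of one crystal that gives one bassanite spot pattern illustrates lattice memory. Rehearse first, since gypsum sources may differ.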